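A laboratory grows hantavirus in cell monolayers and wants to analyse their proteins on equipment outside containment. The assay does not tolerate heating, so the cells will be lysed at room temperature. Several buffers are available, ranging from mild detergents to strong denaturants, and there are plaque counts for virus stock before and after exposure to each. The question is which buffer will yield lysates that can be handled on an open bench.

Picking the buffer from those counts could release infectious lysate. To see why, consider what each sample contains.

A stock test measures f, the surviving fraction of free virus. A well holding N cell-associated infectious units instead retains N × c survivors, where c is their surviving fraction during lysis. Nothing makes c equal f, and harshness does not predict c. Unheated 1% SDS strongly reduces free hantavirus yet can leave monolayers infectious after 30 minutes, whereas 0.5% NP-40 can leave nothing detectable.

The test must therefore use infected cells. Start with 0.5% NP-40 for 30 minutes, treating it as provisional because the evidence is narrow. Use your complete buffer, greatest cell load and smallest volume.

If each survivor is recovered and grows with probability r, a culture receives N × c × r successful founders on average. Residual detergent lowers r, so dilute and ultrafilter twice at 100 kDa. Require growth from identically processed saline-treated infected cells and from processed uninfected lysate spiked with a little virus.

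Culture the retained material for at least 7–9 days, then test supernatants by immunostained plaque assay. Because founders multiply, the final titre cannot give c. Reject the buffer if any replicate is positive, and obtain biosafety approval before release.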